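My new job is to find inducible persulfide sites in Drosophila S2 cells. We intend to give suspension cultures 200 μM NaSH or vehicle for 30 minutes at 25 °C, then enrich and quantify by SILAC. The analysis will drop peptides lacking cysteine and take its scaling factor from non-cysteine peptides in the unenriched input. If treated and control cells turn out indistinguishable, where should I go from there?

The usual suspect would be normalising away a global rise, but scaling to the input avoids that. What remains is an assumption that brief contact is enough, for an agent that needs help from its surroundings to do the chemistry. Where such help is slow or scarce, even a generous dose may leave little trace.

For sulfide, the help is oxidation, since it can't persulfidate a reduced thiol unaided. Human HEK293 cells can show essentially no site-level response to this dose and time, probably partly on that account, even though most sites respond to polysulfide or to hours of GYY4137. If S2 cells are similar, I might wrongly decide that fly proteins resist the modification. I can only suspect that. Even mammalian results are mixed, with salts raising total signal in some cells over 1 to 24 hours, and the discrepancy is untested.

Rather than add replicates, I'd find out whether my assay can see induction at all. I'd run NaSH against vehicle again, alongside Na₂S₄, starting at 200 μM for 30 minutes and checking that fly cells tolerate it. Should both stay flat, I'd inspect the reagents and enrichment. Should only polysulfide rise, I'd use it for the site list, and explore sulfide separately at a few doses for one, four and 24 hours. In fact that comparison is small enough to be my opening pilot, and I'll keep the polysulfide control in every later batch.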